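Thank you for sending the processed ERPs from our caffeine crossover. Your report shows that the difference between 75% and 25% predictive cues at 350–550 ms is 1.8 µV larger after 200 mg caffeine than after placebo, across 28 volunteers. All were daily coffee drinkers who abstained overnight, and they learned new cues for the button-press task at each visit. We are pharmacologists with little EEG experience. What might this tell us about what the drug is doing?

Most likely, caffeine increases how much people attend to and use an informative cue to prepare their response. A positive parietal difference at this latency is usually a P3, which tracks a stimulus's relevance to the task. Even for well-learned cues, it may be enhanced mainly on trials when people prepare. That fits increased alertness through adenosine antagonism, but does not identify a mechanism.

There are three interpretations worth separating:

1. Volunteers may use what they learned more. Look for a larger reaction time benefit from 75% cues and a larger contingent negative variation (the slow preparatory wave before the target), with equal knowledge of the cues.

2. They may learn faster, since the cues were new at each visit. Split each session into thirds. An earlier rise to the same plateau suggests faster learning or earlier use, while a higher plateau favours greater use.

3. Caffeine may be reversing withdrawal, which could underlie either effect. Larger effects in heavier consumers or those with headache on placebo would be suggestive, but this design cannot settle it.

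Look first at each cue's waveform separately, because the difference could grow through a larger response to 75% cues, a smaller one to 25% cues, or both scaling up.

The P3 does not always track preparation, so check. Within each person and visit, compare 75% and 25% trials matched on reaction time, then the fastest and slowest thirds of 75% trials. A difference that vanishes with matching but reappears between fast and slow trials favours cue use.

In a follow-up, I would train the cues before dosing, collect probability ratings to measure knowledge separately, and add either non-consumers or one to two weeks of abstinence verified by saliva sampling.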